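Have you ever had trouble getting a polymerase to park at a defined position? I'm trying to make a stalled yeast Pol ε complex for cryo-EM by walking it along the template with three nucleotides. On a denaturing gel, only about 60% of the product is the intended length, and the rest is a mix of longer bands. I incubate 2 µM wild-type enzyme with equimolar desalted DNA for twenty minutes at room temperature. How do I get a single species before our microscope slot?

The longer bands most likely reflect misincorporation and readthrough, since twenty minutes is ample time for 2 µM enzyme to escape a stall.

- Try 20 to 50 µM of each dNTP, sampling at 15 seconds, 1, 3 and 10 minutes, both cold and at room temperature. Freeze within the cleanest window, because idling consumes nucleotides.
- Use high purity dNTPs, as traces of the fourth permit bypass, and design in two or three consecutive stop positions. If you're omitting dGTP, compare another stop base on a gel. Template C can be leaky for human Pol ε, though this varies between labs and yeast may differ.
- PAGE purify both oligos, since deletions in desalted templates can remove the stop. A longer fraction that stays constant across times and dNTP concentrations points here.

If time is tight, use exonuclease-deficient enzyme with a full length, dideoxy terminated primer and the next correct dNTP, provided that state suits your question. Either way, quench a gel sample as you freeze.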